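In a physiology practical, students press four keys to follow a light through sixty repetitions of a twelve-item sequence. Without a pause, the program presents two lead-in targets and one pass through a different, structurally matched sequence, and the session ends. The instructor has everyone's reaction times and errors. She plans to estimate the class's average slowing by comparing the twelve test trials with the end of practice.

**1. How do these reaction times come about?**

Practice makes students quicker at pressing keys and lets them anticipate the light. Changing the order preserves their skill with the keys but upsets their expectations, so responses slow down.

**2. When would pooling a test block understate that slowing, and does this apply here?**

Pooling misleads when the replacement sequence keeps repeating. People can begin adjusting within two or three passes, so later responses dilute the disruption. A subsequent familiar block can also raise the baseline while they readjust. These students meet the replacement only once and then stop. There are no later passes to dilute the score, and no return trials to distort the baseline.

**3. What should the instructor calculate?**

She should proceed as planned. For each student, she takes the median correct reaction time across the twelve test trials and subtracts the median from the final practice repetitions. She then reports the class mean with a confidence interval. Twelve trials give noisy individual scores, so she should avoid ranking students by them.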